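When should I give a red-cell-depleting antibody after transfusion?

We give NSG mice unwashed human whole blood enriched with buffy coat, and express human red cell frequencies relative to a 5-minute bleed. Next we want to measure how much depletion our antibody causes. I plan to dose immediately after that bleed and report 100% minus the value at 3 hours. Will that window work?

These frequencies reflect cells both leaving and re-entering the blood. Human cells are partly sequestered before 5 minutes, so your reference is a low point. With your product, untreated mice should climb above 100% over 2–4 hours, apparently as cells return, and your subtraction could make an effective antibody look inactive. Include isotype-treated mice given the same preparation, and calculate depletion as 1 − (treated ÷ control), using normalized values at 3 hours. The rise is variable and sparsely documented, so map it in a pilot starting at 1 minute before fixing your window.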